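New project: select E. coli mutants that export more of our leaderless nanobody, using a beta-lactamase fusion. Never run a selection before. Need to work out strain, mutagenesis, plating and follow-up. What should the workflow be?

I'd fuse the nanobody to TEM-1 lacking its signal peptide and select spontaneous mutants on ampicillin. Resistance reports arrival in the periplasm, so release into the medium needs a separate screen.

- Put an inducible, single-copy fusion in MG1655, which avoids plasmid copy number mutants. Make leaderless Bla alone as a negative control and a signal peptide version as a positive.
- Plate the induced parent on twofold ampicillin steps from 5 to 200 µg/mL, at the density you'll use for selection.
- Grow 20 independent cultures and plate about 10^8 induced cells from each, with inducer, at two and four times the lowest concentration that clears the lawn. Include a buffer-only plate.
- Pick one or two colonies per culture at 24 to 48 hours, streak twice and freeze.
- Keep isolates whose resistance requires inducer, then blot periplasmic and total fractions, using GroEL to detect lysis. You want a higher exported fraction, since higher expression also gives resistance.
- Check the fusion for an acquired signal peptide and Sanger sequence secY. Its prl alleles are likely hits because they let Sec export proteins without a signal peptide. Keep them if any route to the periplasm will do, but set them aside if you want a different pathway.
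- Sequence the genomes of the best alongside the parent, rebuild each candidate mutation, and test export and antigen binding without Bla.

If nothing grows, plate tenfold more cells over more plates, then try UV at about 10% survival, accepting extra passenger mutations. Before starting, spike about 100 positive control cells into the parent to check that you can recover them.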